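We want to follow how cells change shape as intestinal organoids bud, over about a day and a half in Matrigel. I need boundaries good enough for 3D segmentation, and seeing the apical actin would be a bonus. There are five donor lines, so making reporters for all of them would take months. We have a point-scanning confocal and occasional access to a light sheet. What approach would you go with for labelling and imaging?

I'd use a far-red membrane dye for boundaries and do the long movies on the light sheet, after working out labelling on the confocal. Actin alone tends to give a bright apical surface but weaker lateral boundaries, which makes segmentation harder.

Try CellMask Deep Red at around 1:1,000 to 1:5,000, loading for a few hours and keeping a low concentration in the medium. Use small organoids in a thin layer of Matrigel to help penetration. Internalisation is the main weakness, so check that you can still segment the deepest cells at 36 hours. If you can't, image overlapping 8 to 12 hour windows in freshly stained wells.

For apical actin, I'd fix at the end and stain with phalloidin. Live SiR-actin is risky because it stabilises actin and can distort some cells even at 100 nM, and budding depends on apical constriction. For live actin, try the weaker-binding SiR-XActin at 0.5 to 1 µM, paired with a spectrally separate membrane dye such as CellMask Orange. Add it at least two hours ahead, without verapamil, and keep it in the medium because it washes out quickly. That recipe is for monolayers and may not carry over to organoids, so check penetration in a full-length pilot. Whichever labels you choose, compare bud shape, number and timing with unstained and stained but unimaged organoids from each donor.

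Start with stacks every 10 to 15 minutes, pixels of about 0.3 µm and z steps of 1 µm, at 37 °C with CO2 and humidity. On the confocal, use a 25x to 40x water or silicone objective, fast scanning and low power, and restrict stacks to the budding region every 20 to 30 minutes. Pick organoids near the coverslip and leave room in the stack for growth. Run a pilot stack through PlantSeg or Cellpose before booking long sessions.

If dyes don't hold up, lentiviral membrane-targeted mNeonGreen or mScarlet is the best fallback. Selected pools take weeks rather than months because you needn't clone them, and mosaic expression makes individual cells easier to segment. You could do this for one or two donors and confirm the findings in all five with fixed, cleared organoids.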